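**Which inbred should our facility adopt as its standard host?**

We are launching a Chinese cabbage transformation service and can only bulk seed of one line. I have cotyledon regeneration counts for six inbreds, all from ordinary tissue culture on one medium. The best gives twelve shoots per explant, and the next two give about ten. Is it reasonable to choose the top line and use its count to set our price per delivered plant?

Those counts cannot yet support either decision. Agrobacterium can take away roughly one to two thirds of the shoots, even in a strong line, so rank your finalists under production conditions.

First, inoculate explants of each and compare your current NAA concentration with several higher ones at constant cytokinin. Infection tends to move the optimum up.

Next, raise donor seedlings on germination medium containing 50 µM tenoxicam, and withdraw it from excision onward. This immunity-dampening pretreatment can add a good third to shoot yield after infection. Saving it for co-cultivation or shoot induction forfeits the benefit. It has not been widely validated, so run a solvent control for every inbred, ideally with 50 explants in triplicate, alongside uninfected material.

Count shoots after 25–30 days, then root and genotype the positives, tracking their source explants. Choose the host that gives the most independent transformants per infected explant. Your cost per delivered line is the batch cost divided by confirmed independent lines. Pricing from total shoots would leave you badly undercharging.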